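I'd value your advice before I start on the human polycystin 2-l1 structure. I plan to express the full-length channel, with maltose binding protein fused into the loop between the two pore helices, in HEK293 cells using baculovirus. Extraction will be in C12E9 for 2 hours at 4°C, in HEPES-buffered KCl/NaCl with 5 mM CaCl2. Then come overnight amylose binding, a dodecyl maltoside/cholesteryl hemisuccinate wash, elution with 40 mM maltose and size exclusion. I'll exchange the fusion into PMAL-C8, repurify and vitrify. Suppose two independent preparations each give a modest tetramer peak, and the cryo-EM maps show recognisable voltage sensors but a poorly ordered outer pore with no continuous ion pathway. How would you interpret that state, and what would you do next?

Let's imagine we publish this as a non-conducting state and it proves wrong. Which step would our checks have missed? Amylose binding tells us that maltose binding protein (MBP) folds. Size exclusion tells us that four subunits associate, and recognisable voltage sensors tell us that those domains fold. None tests the pore, and a second preparation repeats any defect built into the construct.

So let's draw the pore: S5, pore helix 1, the selectivity filter, pore helix 2, S6. The loop between the pore helices carries the filter. We are inserting roughly 40 kDa there, four times over, where the backbone must be positioned to within an ångström or two, beneath the extracellular polycystin domains. A terminal tag would probably be harmless, but this insertion is very likely to distort the filter and unseat the helices. Contacts elsewhere could still hold some tetramers together, which fits a modest peak with intact sensors. The fusion also stays on all the way to the grid.

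Could 5 mM calcium have inactivated the channel, or could detergent and amphipol have loosened it? Both are possible, and an unstimulated channel may well be closed. But we would usually expect a closed or inactivated channel to show a constriction within a largely ordered pore. Disorder centred on our insertion points much more strongly to the construct.

We should therefore read these maps as a probable fusion artefact and assign no gating state. Before you start, let's move MBP to the N terminus with a cleavable linker and restore the native pore loop, since cutting MBP out of the loop would leave a broken chain. Then we patch-clamp untagged channel, terminal fusion and, if already made, the loop fusion, checking surface expression alongside. We take the construct with wild-type-like currents to cryo-EM, and only then vary calcium or try nanodiscs.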